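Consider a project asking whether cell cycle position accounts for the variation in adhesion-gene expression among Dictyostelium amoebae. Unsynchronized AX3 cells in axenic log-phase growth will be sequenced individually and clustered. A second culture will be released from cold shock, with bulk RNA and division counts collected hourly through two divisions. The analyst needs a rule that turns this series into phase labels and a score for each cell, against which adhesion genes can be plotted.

Choose the reference hours by plotting cluster markers, mitotic genes and ribosomal protein genes across the entire series, beside division counts. The need for this follows from how the samples arise.

A bulk sample averages cells sharing both an approximate phase and a history of chilling. The single cells lack that history. Tight synchrony at the first division, within 2–3 h, therefore does not ensure a good match. In fact, cytokinesis markers from such cells are enriched for genes peaking at 5–7 h, before the second division near 8 h, and growth markers for genes peaking around 3 h. Whether cold distorts the first M/S phase remains conjecture, but the pattern supplies practical starting references of 5–7 h for late G2/M/S and 3 h for growth.

To measure a match, bin genes by peak hour. Let N genes be shared by the datasets, with K in one bin, n marking a cluster and k in both. If the markers were a random draw, the chance of at least that overlap would be the hypergeometric tail:

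P = Σ C(K, i) × C(N − K, n − i) / C(N, n).

Here C(a, b) counts the ways to choose b items from a, and i runs from k to the smaller of n and K. Working windows pair 5–7 h with a cluster annotated for division, and 3 h with one annotated for translation.

If the plot supports the later window, a candidate score follows. Select genes significantly higher at 5–7 h than at 3 h, without the 0–2 h samples, and average their scaled expression in each cell. Some true M/S genes may be lost, because genes peaking at 1 h are also enriched for replication and segregation. The labels are inferences and the score's accuracy has yet to be determined, so test both on cells staged by PCNA reporter and time since division.

Finally, admit the first run-up if cytokinesis markers rise alike before both divisions. If they rise chiefly before the second while ribosomal genes peak near the first, analyze adhesion using 5–7 h against 3 h.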